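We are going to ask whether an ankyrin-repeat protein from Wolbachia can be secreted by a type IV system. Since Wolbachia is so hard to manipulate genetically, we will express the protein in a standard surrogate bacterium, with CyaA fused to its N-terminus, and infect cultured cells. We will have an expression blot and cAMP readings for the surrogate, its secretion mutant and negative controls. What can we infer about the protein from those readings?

CyaA makes cAMP when it meets host calmodulin. Roughly, then, signal = background + (fusion delivered × activity per molecule). Both factors describe the fusion, and an expression blot measures neither. It follows that a flat reading from one expressed fusion cannot exclude secretion of the native protein. In some type IV assays, moving CyaA to the other end changes the signal markedly, which is reason to take the precaution in your surrogate. Build both orientations in one backbone and test each in both strains. Accept either if it exceeds background and clearly falls in the mutant.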